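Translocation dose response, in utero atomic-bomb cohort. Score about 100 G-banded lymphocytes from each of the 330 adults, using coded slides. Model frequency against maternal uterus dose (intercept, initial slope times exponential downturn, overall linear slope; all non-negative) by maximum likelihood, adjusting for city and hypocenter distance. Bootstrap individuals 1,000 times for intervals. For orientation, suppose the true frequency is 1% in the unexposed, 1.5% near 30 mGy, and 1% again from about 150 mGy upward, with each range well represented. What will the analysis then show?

The fit should show a low-dose hump, rising from 1% to about 1.5% near 30 mGy and returning close to baseline by 150 mGy. With roughly 11,000 cells per range, expect about 110, 165 and 110 translocations. The excess over the two flanking ranges is then roughly 3.5 standard errors before adjustment.

The distance adjustment could undo this, because dose is largely determined by distance. To absorb the signal, however, the distance term would itself have to rise and fall. Fine categories or a flexible spline could do that, but an ordinary single trend cannot, since the elevated group lies between two groups at baseline. It mainly competes with the overall linear slope, which is zero here, and costs some precision.

With distance entered as a simple trend, the hump should therefore survive. Expect an intercept near 1%, an initial slope of roughly 0.045 percentage points per mGy, a downturn constant near 0.033 per mGy, and an overall slope at or near zero. Bootstrap intervals will probably support the excess while locating its peak only loosely.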